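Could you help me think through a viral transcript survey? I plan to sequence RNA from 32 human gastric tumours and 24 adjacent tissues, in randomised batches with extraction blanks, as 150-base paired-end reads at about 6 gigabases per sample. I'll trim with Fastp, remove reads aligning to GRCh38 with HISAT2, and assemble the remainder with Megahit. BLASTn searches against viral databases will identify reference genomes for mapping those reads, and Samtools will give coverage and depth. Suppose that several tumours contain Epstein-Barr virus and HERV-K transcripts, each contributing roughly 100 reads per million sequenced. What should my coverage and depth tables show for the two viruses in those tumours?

Six gigabases is about 40 million reads of 150 bases, so 100 reads per million gives each virus roughly 4,000 reads, or 600 kb of sequence. What reaches your tables depends on how much survives host subtraction.

HERV-K is an endogenous retrovirus, and GRCh38 contains dozens of its HML-2 proviruses and many solitary LTRs. HISAT2 will align its reads as human, and you will discard them before assembly. Even insertions absent from the reference are generally similar enough to align to other copies. Reads that could have given roughly 60-fold mean depth over a 9.5 kb provirus will be reduced to a few divergent or poorly aligned leftovers. These may not yield a contig, in which case BLASTn will never nominate HERV-K for mapping. To measure it, return to the reads before subtraction, retain multimapping alignments, and use a tool such as Telescope or TEtranscripts.

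EBV is not part of the human chromosomes, so its reads should survive. Do check your index, because some GRCh38 analysis sets include a chrEBV decoy that would remove them too. Spread over the roughly 172 kb genome, 600 kb gives about 3.5-fold mean depth. These are transcripts, however, so reads will pile up over expressed regions, particularly the BART region in gastric tumours, and leave much of the genome empty.

With an index lacking chrEBV, your tables should show EBV at roughly three- to fourfold mean depth, with patchy coverage and much deeper local peaks. HERV-K will be absent or close to zero, even though its transcripts were equally abundant.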